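At first I took a carotenoid dip in a mutant-minus-wild-type photosystem spectrum to mean that the mutant had lost a built-in pigment. But loose pigment accompanies these complexes through purification, in unequal amounts. Another gentle gradient can remove it, and the dip with it.

My other reading concerned simulated membranes. A calcium ion at the depth of the lipid headgroups may be bound, or may simply be floating there in water. Depth profiles include both, so one has to count direct contacts. The mechanisms differ, but each measurement mistakes being nearby for belonging.

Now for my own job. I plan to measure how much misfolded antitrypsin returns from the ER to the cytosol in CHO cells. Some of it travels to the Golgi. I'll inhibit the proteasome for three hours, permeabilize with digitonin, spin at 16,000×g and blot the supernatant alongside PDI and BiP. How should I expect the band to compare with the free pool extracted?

I too am inferring membership from where something turns up, and that inflates the count whenever neighbours come along. My supernatant corresponds to the pigment preparation or the depth slice, and cargo sealed in small transport vesicles to the loose pigment or unbound ion. I suspect the band will read high, though I can't predict how high in CHO cells.

Even without PDI or BiP, it is only an upper bound, since those proteins largely stay in the ER and can miss vesicles. I'll respin at 100,000×g for 30 minutes at 4°C and check that the vesicle marker ERGIC-53 disappears. My contact test will be trypsin on both supernatants. Free protein should be digested without detergent, and enclosed protein only after adding Triton X-100.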